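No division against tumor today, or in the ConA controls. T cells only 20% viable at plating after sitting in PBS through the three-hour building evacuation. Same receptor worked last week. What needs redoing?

Redo the whole coculture with a fresh batch of T cells. Three hours in PBS most likely did the damage, and with ConA failing too, this run says nothing against the receptor.

- Thaw a transduced vial and rest it overnight, or use any cells that stayed in culture. Transduce again only if you have neither, and don't reuse the survivors.
- Aim for at least 80% viability and plate by live count.
- Prepare fresh tumor targets and keep the same conditions, including ConA and unstimulated wells.

If healthy cells also fail with ConA, replace the ConA and medium, and check against CD3/CD28 beads. Next time, hold cells in complete medium until the last wash, so an interruption costs much less.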